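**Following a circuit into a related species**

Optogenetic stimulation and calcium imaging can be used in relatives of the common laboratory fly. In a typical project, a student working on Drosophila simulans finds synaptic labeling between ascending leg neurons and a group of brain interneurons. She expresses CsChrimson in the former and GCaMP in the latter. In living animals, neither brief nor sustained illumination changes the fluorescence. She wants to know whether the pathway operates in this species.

Flat traces cannot settle this, because ongoing inhibition can cancel a real response however the light is delivered. She should block inhibitory receptors with 150-300 µM picrotoxin and 50 µM CGP54626 for 15 minutes, then reimage the dendrites during stimulation with the drugs present. This treatment releases spontaneous activity, so animals lacking the CsChrimson driver need the same bath. A stimulus-locked signal absent from those controls supports a suppressed pathway, whereas further silence decides nothing. The doses derive from one melanogaster connection, so she should try both ends of the range.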